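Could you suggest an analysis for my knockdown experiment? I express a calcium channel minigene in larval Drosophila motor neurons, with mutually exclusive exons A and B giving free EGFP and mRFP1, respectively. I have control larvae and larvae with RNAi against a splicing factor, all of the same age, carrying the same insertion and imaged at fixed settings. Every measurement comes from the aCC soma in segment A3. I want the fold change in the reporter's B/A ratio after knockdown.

An ordinary comparison of red/green between your groups will do. Location becomes a problem when soma and terminal readings are pooled or set against each other, because terminals can show a stronger preference for the dominant exon. You measured the soma of the same identified neuron throughout, so that difference cannot enter your comparison. A constant difference in how efficiently red and green are detected also cancels in a fold change, so you need no molar calibration.

1. Outline each soma, avoiding saturated pixels, mRFP1 aggregates and light from adjacent cells.
2. Subtract local background in each channel, using one rule for both groups.
3. Calculate log2(red/green) for each cell, then average within each larva so that animals are your replicates.
4. Compare the groups with a two-sided Welch's t-test.
5. Subtract the control mean from the knockdown mean and raise 2 to that power. Transform the confidence limits in the same way.

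Report this as the fold change in the somatic B/A reporter ratio of aCC.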